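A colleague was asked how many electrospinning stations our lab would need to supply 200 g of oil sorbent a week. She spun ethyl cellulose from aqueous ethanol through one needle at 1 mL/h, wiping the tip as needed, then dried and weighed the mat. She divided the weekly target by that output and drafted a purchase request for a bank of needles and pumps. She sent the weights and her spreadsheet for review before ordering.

The whole purchase depends on the 1 mL/h feed, which may understate one needle's capacity about a hundredfold. This solution spins worse near 10 mL/h and can stay intermittent through 60 mL/h, so a modest increase would seem to confirm her estimate. At 100–150 mL/h, however, the cone withdraws into the needle and the jet can steady, producing porous, bead-free microfibers of more uniform width. She should look for that window before buying anything.

1. Prepare 20% ethyl cellulose, about 10 mPa·s grade, in 8:2 ethanol/water by weight. Spin downward through a 22 G needle at 15 kV over 20 cm, near 25 °C and 40% humidity.
2. Use a fume hood and ground the collector, because much ethanol will evaporate. Confirm that the pump handles the back pressure, which may stall it beyond 150 mL/h.
3. Run 1, 10, 30, 60, 100 and 150 mL/h, finishing the series even if the middle settings look hopeless.
4. Collect for ten minutes at each rate, vacuum-dry and weigh. Yield is dry mass divided by the product of feed rate, time and polymer mass per solution volume. Some fiber will be lost to the walls.
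5. Examine beads and widths by electron microscopy, and cut fibers frozen in liquid nitrogen to see internal pores.
6. Adopt the fastest rate that repeatedly gives a steady jet and separate fibers without beads.

The station count is then the weekly target divided by the product of measured dry output per hour and weekly spinning hours, rounded up. At a couple of dozen grams an hour, one needle might fill the order in a day or two. That expectation comes from a single formulation and apparatus, so the request should use her own weights. She should also check handling, since fast-spun mats absorb more oil but tear more easily.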